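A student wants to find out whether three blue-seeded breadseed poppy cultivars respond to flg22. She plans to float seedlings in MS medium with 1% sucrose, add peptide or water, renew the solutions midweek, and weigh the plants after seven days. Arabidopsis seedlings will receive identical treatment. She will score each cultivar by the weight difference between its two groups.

Question 1. If only Arabidopsis is inhibited, what can she conclude?

She can conclude that the peptide is active. The poppies remain unclassified, because most responsive cultivars show no clear inhibition in refreshed sucrose medium.

Question 2. How should she run the experiment?

She should omit both the sucrose and the renewal during treatment, since it is unknown which one matters. Seedlings first get 2–5 days on solid MS with vitamins and 1% sucrose, at 23–25 °C under 16-hour days. They then spend 5–7 days in 24-well plates, in 500 µL per well of sucrose-free MS with vitamins and either 5 µM flg22 or water. She weighs at least eight per treatment and repeats independently. Responders reliably finish about a quarter below their own controls, a smaller effect than in Arabidopsis.

Question 3. What if a cultivar still shows nothing?

She should measure its reactive oxygen burst with luminol on adult leaf discs, because luminol on whole sucrose-grown seedlings misses the response. She should score it insensitive only if this also fails with active peptide.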